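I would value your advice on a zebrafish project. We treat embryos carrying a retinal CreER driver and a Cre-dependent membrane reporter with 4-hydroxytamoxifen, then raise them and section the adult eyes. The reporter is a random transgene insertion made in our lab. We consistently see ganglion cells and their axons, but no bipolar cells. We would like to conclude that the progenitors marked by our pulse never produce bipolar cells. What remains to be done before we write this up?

You need to show that your reporter can label an adult bipolar cell. A transgene can be expressed well in one retinal cell type and poorly in another, so recombined cells could be invisible in every fish of your line.

Begin by pairing the reporter with a driver and treatment known to capture bipolar cells. Examine the eyes at the same adult age with your usual imaging settings. If those cells are still dark, your existing sections cannot exclude them.

Next, repeat your own pulse, with the same driver, concentration and timing, using a reporter at an independent locus. A broadly expressed nuclear one that works in adult bipolar cells would make counting easiest. For each cell type, compare labeled cells per length of retinal layer and its fraction of all labeled cells.

If bipolar cells appear, the original line probably concealed them. If they stay absent with a validated reporter, the restriction is credible. I cannot predict which you will find. Until then, report ganglion cell labeling with this line and leave other fates open.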